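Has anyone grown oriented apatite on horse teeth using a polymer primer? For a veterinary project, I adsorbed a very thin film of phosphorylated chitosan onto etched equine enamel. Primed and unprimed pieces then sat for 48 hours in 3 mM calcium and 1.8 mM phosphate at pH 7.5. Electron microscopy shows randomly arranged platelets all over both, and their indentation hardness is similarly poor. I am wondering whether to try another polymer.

Change the bath before changing the polymer. At such high supersaturation, crystals probably form on their own and collect everywhere, concealing any guidance from the primer. Your unprimed pieces fit that picture.

Give the primer about six days in artificial saliva, where deposition should be slower. Supply fresh liquid each day and examine some pieces on day three. Include unprimed enamel and plain chitosan, aiming for conditions where neither picks up much mineral.

Write down the saliva recipe and try it alone for a day at 37 °C first. If solids settle or extinction at 405 nm climbs, reduce the pH, calcium or phosphate and recheck.

Afterward, fracture the pieces and see whether aligned crystals extend directly from the enamel. Back that up with nanoindentation, where recovery equals (treated − etched)/(sound − etched), using equine references. Extend the soak if only primed pieces show a thin, orderly layer.

I am extrapolating from limited in vitro evidence on peptides, so keep a set in your original bath to check that this carries over to chitosan.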